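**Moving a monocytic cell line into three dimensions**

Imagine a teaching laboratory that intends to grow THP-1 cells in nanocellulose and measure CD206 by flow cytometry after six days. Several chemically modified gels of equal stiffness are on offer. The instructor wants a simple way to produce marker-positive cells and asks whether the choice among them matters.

Equal stiffness does not guarantee equal biology. Phosphorylated nanocellulose makes most primary human monocytes CD206-positive in serum-free culture without added cytokines, roughly matching M-CSF plus IL-4 on plastic. Carboxylated and sulfated forms appear less active. Cell lines may or may not share this response. Therefore, compare THP-1 cells in phosphorylated gel with untreated plastic and the line's usual induction protocol, measuring live yield and CD206. Adopt the gel if enough cells survive and expression clearly surpasses untreated plastic and approaches the induced control. Otherwise, teach the usual protocol.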